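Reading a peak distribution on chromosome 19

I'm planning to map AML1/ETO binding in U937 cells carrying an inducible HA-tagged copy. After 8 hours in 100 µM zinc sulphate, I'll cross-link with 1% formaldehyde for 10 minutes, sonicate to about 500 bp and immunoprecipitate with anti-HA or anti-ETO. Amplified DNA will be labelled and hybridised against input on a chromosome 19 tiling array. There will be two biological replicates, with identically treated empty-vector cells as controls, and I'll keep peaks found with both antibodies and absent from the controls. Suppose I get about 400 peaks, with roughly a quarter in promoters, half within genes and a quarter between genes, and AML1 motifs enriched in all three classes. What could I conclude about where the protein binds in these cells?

Let's start with what survives our filters. A peak must appear with two different antibodies and be absent from zinc-treated empty-vector cells, so cross-reactivity and zinc effects are unlikely to explain many of the 400. Motif enrichment in all three classes adds evidence of sequence-directed binding.

Could strong induction push the protein onto weak sites outside promoters? It could add some, but to reverse our majority, more than 200 of the 300 non-promoter peaks would have to be spillover, with no promoter peaks added the same way. We have no sign of such a bias, and open promoters would also attract surplus protein. Besides, we are asking about these induced cells, where such occupancy is still real. Expression level matters mainly if we extrapolate to patient cells.

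Next we need to consider how much sequence each class offers. Chromosome 19 is unusually gene-rich, with roughly half or more lying within genes, while promoters occupy perhaps a tenth, depending on our definition. Half the peaks falling within genes therefore need not indicate a preference, whereas a quarter in promoters probably does. We can calculate this against the sequence actually tiled.

So we can conclude that about three quarters of the detected AML1/ETO sites on chromosome 19 lie outside promoters, with AML1 motif recognition contributing in every class, even though promoters are probably favoured per kilobase. A promoter-only array would miss most sites. We cannot yet say which sites regulate genes, or that the same proportions hold across the genome.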